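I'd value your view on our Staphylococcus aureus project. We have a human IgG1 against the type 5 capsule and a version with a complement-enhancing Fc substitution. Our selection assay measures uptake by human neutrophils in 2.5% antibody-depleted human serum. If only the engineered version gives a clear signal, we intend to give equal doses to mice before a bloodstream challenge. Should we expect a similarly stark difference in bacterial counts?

Don't count on it. For the pneumococcal antibody Dob1, a parent that barely registers in dilute human serum can promote uptake in mouse serum and protect mice, so the screen can inflate the mutant's apparent benefit. That isn't established for staphylococci, but you should treat your parent as potentially active until you have tested it.

Carry on selecting in human serum. Before committing to numbers, run dilution series of both finalists against the challenge strain in human and recipient-mouse serum. Use 2.5% and one higher level, with identical human neutrophils and no-antibody, irrelevant-IgG and heat-inactivated controls. If raw fluorescence shows the parent catching up, power the study for a more modest difference. If the mouse wells are all blank, confirm that the serum has working complement. Don't reject either antibody on those wells alone, because they aren't known to predict protection better.

Equal dosing can understate what a parent does, and with Dob1 about three times as much can match the mutant. Your ratio may differ, so test your parent at both the engineered antibody's dose and three times it, alongside buffer.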